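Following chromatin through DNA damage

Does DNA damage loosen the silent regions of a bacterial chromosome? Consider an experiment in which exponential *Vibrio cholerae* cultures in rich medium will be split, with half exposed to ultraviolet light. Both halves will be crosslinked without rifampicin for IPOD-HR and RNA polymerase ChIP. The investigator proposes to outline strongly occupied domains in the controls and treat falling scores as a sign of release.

The baseline map determines which responses can be seen. In undamaged cells of at least one *V. cholerae* strain, part of the quiet genome already lies in extended negative domains. These are collectively AT-rich, and many overlap H-NS binding regions. A baseline made only of positive domains omits them, however they respond to damage.

Outline domains of both signs in the controls and follow them as distinct groups. For each negative domain, beginning with recognised silenced islands, align the replicate signals before polymerase subtraction with input depth and polymerase occupancy. Consistent depletion, sound coverage and sparse polymerase together justify treating it as potentially silenced. Without all three, its score should not be used to argue for binding.

Measure the same intervals after irradiation, and call both signs again to catch new domains. Because the signal depends on locus and treatment, and quiet DNA can score low, a falling score does not by itself establish release. Select for expression follow-up the domains in either group that reproducibly gain polymerase after ultraviolet exposure.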